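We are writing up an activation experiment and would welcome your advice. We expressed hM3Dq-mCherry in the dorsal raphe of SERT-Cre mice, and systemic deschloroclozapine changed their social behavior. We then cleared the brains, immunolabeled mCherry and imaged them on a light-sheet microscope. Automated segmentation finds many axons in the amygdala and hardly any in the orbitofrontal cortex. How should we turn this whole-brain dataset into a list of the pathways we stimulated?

Build that list from an unfused reporter. Your current images locate the receptor, and antibody labeling can miss axons that carry little of it, however much of the brain you scan. Systemic ligand excites the cell bodies, so those axons may still increase their output. The stimulation could be broader than your map suggests.

Use mCherry-only mice matched for serotype, promoter, titer, volume, coordinates and expression time, or co-express a cell-filling reporter of another color. Confirm similar cell-body labeling, including any spread into the median raphe. Then clear, stain, image and segment identically. List any additional territory as potentially stimulated. Agreement between the maps would support preferential targeting. Evidence for this mismatch is limited and comes from another construct, so yours needs this direct check.

Before calling the orbitofrontal cortex unaffected, measure serotonin release there with and without ligand. To attribute the behavior to amygdala-projecting neurons, restrict receptor expression retrogradely and retest, remembering that their collaterals remain exposed. For now, report where receptor was detected and leave the range of activated projections open.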